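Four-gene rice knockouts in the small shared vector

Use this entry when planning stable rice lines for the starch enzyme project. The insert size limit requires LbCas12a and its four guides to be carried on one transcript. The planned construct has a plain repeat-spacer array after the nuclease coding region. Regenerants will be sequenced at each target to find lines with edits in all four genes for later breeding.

1. Confirm the layout. With a separate Pol II guide promoter, compact arrays can trail individually ribozyme-flanked guides, though labs differ and you would compare both. This vector uses one transcript, where the plain array does about equally well.
2. Plan enough regenerants, because at most about half will carry edits in all four genes, including monoallelic edits.
3. Arrange to resolve both alleles at each site, since an edited line may retain working copies.
4. Build the plain array as planned, ending it with an extra direct repeat. Ribozymes would add length for little gain here.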